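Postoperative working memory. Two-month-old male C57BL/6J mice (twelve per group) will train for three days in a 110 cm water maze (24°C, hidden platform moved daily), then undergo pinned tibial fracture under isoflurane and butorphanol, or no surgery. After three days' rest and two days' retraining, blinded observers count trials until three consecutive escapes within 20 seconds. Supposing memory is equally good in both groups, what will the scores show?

Your operated mice differ from controls in having a healing leg, and a timed criterion won't automatically cancel that. The question is how much slack 20 seconds allows. A direct route in a 110 cm pool is roughly 40 to 90 cm, or about 2 to 5 seconds at a typical 20 cm/s. Even an indirect 2 m route would need speed to halve before it missed the cutoff. With the bone pinned, the body supported by water and about five days of recovery, slowing that severe is unlikely. Modest slowing could tip an occasional wandering trial, but should rarely fail a mouse that knows the location.

The operated group also receives isoflurane and butorphanol. Both are short-acting, so perioperative doses should leave no meaningful sedation by testing, and retraining lets the mice readjust to swimming.

If memory is equally good, you should see similar numbers of trials to criterion in both groups, with ordinary scatter above the minimum of three. Recording swim speed during those trials would let you document that the leg wasn't limiting performance.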